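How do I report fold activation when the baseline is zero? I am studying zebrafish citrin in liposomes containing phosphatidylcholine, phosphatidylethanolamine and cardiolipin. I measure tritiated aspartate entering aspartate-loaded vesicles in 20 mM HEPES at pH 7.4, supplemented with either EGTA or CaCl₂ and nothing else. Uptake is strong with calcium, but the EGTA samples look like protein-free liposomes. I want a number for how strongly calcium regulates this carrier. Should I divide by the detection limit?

Your EGTA samples contain cardiolipin with no salt and no free divalent cations. Those cations balance the charged headgroups, and losing them can eliminate uptake even for an unregulated carrier. Your ratio might only measure the rescue of the membrane, so first rebuild the baseline with magnesium.

1. Treat the buffers with Chelex at 3 g/L before adding magnesium. Check residual calcium by ICP-MS if you can.
2. Incubate the protein for 30 minutes with 50 mM EGTA and 50 mM EDTA. Desalt into 5 mM EGTA, leaving out EDTA because it binds magnesium tightly.
3. Form the proteoliposomes with 5 mM EGTA and about 3 mM ultrapure MgCl₂. Include magnesium in the gel-filtration and wash buffers.
4. Measure calcium-free uptake in 20 mM HEPES at pH 7.4, 5 mM EGTA and about 1.5 mM free Mg²⁺. Total magnesium equals free + total EGTA × free/(Kd + free), using the apparent Kd for your pH, temperature and ionic strength.
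5. For 1 mM free calcium, use about 6 mM CaCl₂ with the same EGTA, then correct the pH. About 1.5 mM total magnesium now suffices, since calcium occupies the chelator.
6. Run the transport domain alone in both buffers. If it is inactive without calcium, raise magnesium until uptake plateaus and use that free level throughout. If calcium stimulates it as much as the intact protein, the sensor is not responsible.
7. Test a folded mutant with alanines replacing the calcium-coordinating residues. Full activity argues against magnesium or trace calcium activating that site.

Express initial rates per mole of incorporated protein. Report regulation only if the wild type responds in magnesium and neither control does.

The evidence for this artefact comes from one carrier at low ionic strength, and membrane destabilisation is an inference. A leakage assay would test that explanation in your vesicles.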